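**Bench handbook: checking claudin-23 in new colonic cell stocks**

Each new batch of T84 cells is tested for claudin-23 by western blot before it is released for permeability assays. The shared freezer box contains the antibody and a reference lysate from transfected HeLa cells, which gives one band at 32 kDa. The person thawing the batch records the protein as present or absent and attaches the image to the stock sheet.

1. Grow the batch with a non-silencing control and two independent knockdowns to equal maturity, because differentiation raises expression.
2. Blot 15 to 250 kDa without trimming, because native claudin-23 may appear around 130 kDa, probably as an SDS-stable oligomer.
3. Treat the HeLa lane as an antibody check, since matching its height could make you reject a good batch.
4. Record "present" when a band at any height fades in both knockdowns, since depletion establishes identity.
5. Note its mass and your sample preparation, because the high position is only sparsely documented.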